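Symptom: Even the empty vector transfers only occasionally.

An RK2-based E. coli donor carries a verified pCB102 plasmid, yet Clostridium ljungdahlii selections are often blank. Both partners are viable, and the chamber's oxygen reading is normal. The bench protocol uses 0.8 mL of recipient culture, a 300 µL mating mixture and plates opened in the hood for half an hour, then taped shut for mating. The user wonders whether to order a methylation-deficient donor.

**Likely cause:** The mating is too wet and contains too few cells. Half an hour removes little water from agar, and tape retains the rest, probably preventing close cell contact. Changing donor Dam or Dcm methylation is unlikely to help this species much.

**Remedy:**

1. Use rich, nonselective 1.5% agar aged for two weeks, or dried inverted and unsealed for one to two days at 37 °C. Equilibrate it anaerobically.
2. Increase the recipient fiftyfold, to 40 mL at OD600 0.2–0.3, because only about two per million become transconjugants. Use 40 mL of donor at OD600 0.2–0.5, washed in anaerobic medium.
3. Spread the combined pellets in about 100 µL. Leave off the tape and let the mixture dry completely during 12–20 hours at 37 °C in the chamber.
4. Collect the cells in 2–3 mL, embed them in selective medium with 1.5% low-melting agarose at about 37 °C, and wait three to seven days.

**Check:** Support for drying comes from a single laboratory. Measure your own gain with equal cell numbers on fresh and dried plates, at two volumes, in triplicate.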